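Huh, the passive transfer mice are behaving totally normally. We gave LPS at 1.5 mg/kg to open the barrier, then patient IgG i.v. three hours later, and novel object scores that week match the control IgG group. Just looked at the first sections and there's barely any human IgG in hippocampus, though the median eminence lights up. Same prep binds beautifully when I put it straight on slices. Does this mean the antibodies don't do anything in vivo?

No, it looks as though the antibodies never reached the hippocampus, so you haven't tested that yet. The median eminence has no conventional barrier, so its staining shows that the IgG circulated, while your slices show that it can bind.

There are three explanations I'd consider, in this order:

1. The barrier didn't open enough. A single 1.5 mg/kg dose is unreliable for something as large as IgG, and three hours may be early. Repeated dosing is a better bet. One established schedule is 3 mg/kg i.p. at 0, 6 and 24 hours, with leakage measured at 28 hours, which is when I'd give the IgG. Tolerance varies by strain, so start around 1 mg/kg per injection, with approval, warming, fluids and clear endpoints.
2. There was too little specific antibody. It is a small fraction of patient IgG, so systemic transfers generally need milligrams per mouse, often repeatedly. Measure plasma human IgG and increase or repeat the dose if it's low.
3. You looked too late. Sections taken after a week of behavior could miss transient entry, so collect some 24 hours after IgG.

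Before doing more behavior, compare saline, your current schedule and repeated LPS in three or four mice each, all given patient IgG, plus a repeated LPS group given control IgG. Perfuse 24 hours later and stain with a cross-adsorbed anti-human secondary and a vessel marker, looking for your slice pattern outside vessels. Meanwhile, stain your existing sections for mouse IgG. If that's also absent from the parenchyma, poor opening is more likely.

If entry stays poor, bypass the barrier. Bilateral hippocampal injection of about 1 µl per side suits a quick test, while ventricular infusion by minipump for 14 days suits effects that develop slowly.

When you return to novel object testing, wait until weight and exploration recover, and include a group without LPS, since LPS itself can impair memory. Normal scores with confirmed hippocampal binding would be a much more meaningful negative.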